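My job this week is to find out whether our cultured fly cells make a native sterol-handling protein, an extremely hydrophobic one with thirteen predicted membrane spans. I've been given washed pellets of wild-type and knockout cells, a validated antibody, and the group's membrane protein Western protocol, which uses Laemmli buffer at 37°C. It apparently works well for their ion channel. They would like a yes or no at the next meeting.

A quick "no" could be false, since even 37°C can make such a protein vanish from a blot while the channel survives. My first gel needs an unwarmed lane. After DNase I digestion, I'll add an equal volume of room-temperature 2× Laemmli, then split each lysate between bench and 37°C for about 45 minutes. I'll compare equal loads against the knockout on a long exposure. Evidence for this effect is sparse, so those lanes will decide my protocol. I won't report absence or start troubleshooting without seeing the room-temperature result.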